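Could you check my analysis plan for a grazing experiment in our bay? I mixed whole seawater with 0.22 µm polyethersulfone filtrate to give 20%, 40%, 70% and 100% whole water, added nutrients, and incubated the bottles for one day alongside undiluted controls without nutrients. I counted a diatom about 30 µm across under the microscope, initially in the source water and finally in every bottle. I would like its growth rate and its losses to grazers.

You can calculate the starting abundances directly from your mixing ratios. The diluent needs extra accounting when the counted organisms are prokaryotes, since roughly a tenth of those in coastal water can cross such a filter. Your diatom is more than a hundred times wider than the rated pore size, so an intact membrane retains it, and the filtrate adds nothing to your count.

First, set N₀ = N × D for each bottle, where N is the initial diatom concentration and D is the proportion of whole seawater. Next, calculate apparent growth as ln(Nₜ/N₀)/t, with Nₜ as the final concentration and t equal to one day.

Fit a straight line to apparent growth against D for the bottles with nutrients. Its intercept gives nutrient-replete growth, and its slope with the sign reversed gives grazing mortality. Inspect the plot for curvature and report confidence intervals, since the dilute bottles may yield few cells to count.

Finally, add grazing mortality to the net growth in your unamended controls to estimate growth at ambient nutrient levels.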